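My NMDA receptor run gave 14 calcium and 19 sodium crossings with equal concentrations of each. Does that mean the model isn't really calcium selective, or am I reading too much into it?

Your run shows no calcium preference, but 33 crossings is thin evidence for rejecting the model. The ratio is 0.74, with a 95% interval of roughly 0.35 to 1.6, and wider if crossings come in bursts. Calcium still carried about 60% of the charge.

NMDA receptors are only moderately selective, with calcium to sodium permeability ratios often around 3 to 5. Your result looks low, but those values come from reversal potentials and don't translate directly into crossing counts, especially as high calcium occupies the pore and slows conduction.

I would proceed in this order:

1. Check the voltage, which is field times box height. If it is well above 100 mV, rerun at about 100 mV or less and keep the two sets of counts separate. Even 200 mV can erase selectivity in simulated calcium channels, possibly by helping sodium past bound calcium. NMDA receptors may be less sensitive, which the rerun will test.
2. Look at calcium dwell times. Ions stuck at acidic residues for hundreds of nanoseconds suggest overbinding, which a multisite or scaled-charge calcium model can reduce.
3. Confirm that the gate stays open and hydrated, and gently restrain the backbone if it narrows.
4. Collect 100 to 200 crossings over at least three independent runs, which narrows the interval to about 30 to 50% either way.

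If the ratio stays near one, simulate the GluN1 N-site asparagine to glutamine mutant at the same voltage. Reproducing its reduced calcium permeability would support using the model for trends, even if the absolute ratio is off.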